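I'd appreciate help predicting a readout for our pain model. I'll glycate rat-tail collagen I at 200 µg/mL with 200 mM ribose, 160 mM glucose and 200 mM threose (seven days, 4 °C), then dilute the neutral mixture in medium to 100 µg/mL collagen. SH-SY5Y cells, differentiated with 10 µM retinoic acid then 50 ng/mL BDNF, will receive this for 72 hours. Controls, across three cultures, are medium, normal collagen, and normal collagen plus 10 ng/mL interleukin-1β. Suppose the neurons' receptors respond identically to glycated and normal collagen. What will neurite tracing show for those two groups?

The cells receive everything in the glycation mixture, because no step removes the free sugar. Going from 200 to 100 µg/mL collagen is only a twofold dilution, and so little protein consumes a negligible share of the sugars. The medium will contain about 100 mM ribose, 80 mM glucose and 100 mM threose, adding roughly 280 mOsm to a normal value near 300.

Within minutes, a neuron in this mixture loses water and shrinks. Over the following hours, growth cones are likely to collapse and neurites to bead and retract. Sugar entry and volume regulation may ease the shrinkage, but threose and ribose are reactive sugars that glycate cellular proteins and generate carbonyl and oxidative stress, much faster at 37 °C than during the cold preparation. By 72 hours, many cells will probably be dead or detached. None of this requires a receptor to recognise glycated collagen, and none of the controls reproduces it.

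Dilution of the medium could also reduce growth, but that is a smaller effect and is shared by normal collagen if it is diluted identically.

Tracing should therefore show markedly shorter and fewer neurites in the glycated group, possibly with few intact cells left to trace, while the normal collagen group retains its network. To test the collagen itself, dialyse both preparations in the cold, or wash them thoroughly if fibrils have formed, then match collagen concentration and osmolality. Include a sugar-only mixture processed the same way and measure viability. With the sugars removed, identical receptor responses should give similar tracings.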